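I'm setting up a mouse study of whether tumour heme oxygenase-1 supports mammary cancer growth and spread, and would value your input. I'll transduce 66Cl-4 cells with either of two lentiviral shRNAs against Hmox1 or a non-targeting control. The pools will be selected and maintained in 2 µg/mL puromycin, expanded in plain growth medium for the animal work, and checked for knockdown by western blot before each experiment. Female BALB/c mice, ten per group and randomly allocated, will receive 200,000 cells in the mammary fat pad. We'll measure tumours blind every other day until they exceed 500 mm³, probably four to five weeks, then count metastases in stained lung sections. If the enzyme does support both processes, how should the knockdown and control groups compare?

My first question is whether the knockdown will last four or five weeks without puromycin. Hairpins can be silenced, and if the enzyme helps growth, poorly depleted cells will gain ground. To erase the comparison, though, they would have to take over early in both pools. The hairpins are integrated and inherited without selection, the pools have already been selected, and the western blot checks them after drug-free expansion. Partial recovery late on could narrow the gap, but it would not undo an early growth delay. I would keep some endpoint tumour to check the enzyme in the cancer cells, remembering that host macrophages express it strongly and could make a bulk blot look like escape.

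Next I wonder what the lung counts will mean, since that depends on when the mice are collected. On a common day, smaller primaries will have had fewer cells to shed, so fewer metastases could partly reflect slower growth. If each mouse is collected on passing 500 mm³, slower tumours get extra time to seed, which could narrow the difference. Neither changes what the hypothesis predicts about the cells, but I would fix the rule beforehand and read the counts alongside tumour size and days since injection.

If the enzyme supports both processes, I expect both knockdown groups to grow more slowly than the non-targeting controls, reach 500 mm³ later, and have fewer lung metastases at a comparable time. Agreement between the two hairpins would argue against off-target effects, especially if the deeper knockdown gives the larger effect. Fewer metastases even at matched primary size would be the strongest sign of a role in spread beyond growth. The design can test this as it stands, without puromycin in the animals.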